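The DNA of phage T4 carries sugars on its cytosines, and these probably interfere with the fluorescent dye used to measure DNA concentration. A stock reads low, so anyone pooling by that reading adds too much. The instrument gives an ordinary-looking number throughout. Any detector proven on one form of its target can quietly undercount another.

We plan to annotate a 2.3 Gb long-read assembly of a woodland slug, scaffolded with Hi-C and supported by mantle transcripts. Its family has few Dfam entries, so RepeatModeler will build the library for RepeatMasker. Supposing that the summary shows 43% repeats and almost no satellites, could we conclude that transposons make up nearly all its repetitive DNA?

This plan also trusts one detector to sum unlike forms, and whichever it recognises poorly will seem rare. The pipeline corresponds to the dye, transposons to ordinary DNA, and long satellites to the modified DNA. Library discovery targets interspersed elements, while the built-in tandem search targets short units. Satellites escaping both would lower the total and make transposons look falsely dominant.

The conclusion is therefore unsafe. In a slug, these programs can miss most tandem sequence, as much as a quarter or so of the assembly. That size rests on thin evidence, so measure your own shortfall.

1. Hardmask interspersed repeats in a working copy.
2. Run Tandem Repeats Finder on it with `2 7 7 80 10 50 500 -d -h -l 10`.
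3. Merge the hits with RepeatMasker's intervals, and divide the union's length by assembly length.
4. Softmask the original with that union.
5. Run HiTE and report class percentages as ranges, even if interspersed totals agree.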